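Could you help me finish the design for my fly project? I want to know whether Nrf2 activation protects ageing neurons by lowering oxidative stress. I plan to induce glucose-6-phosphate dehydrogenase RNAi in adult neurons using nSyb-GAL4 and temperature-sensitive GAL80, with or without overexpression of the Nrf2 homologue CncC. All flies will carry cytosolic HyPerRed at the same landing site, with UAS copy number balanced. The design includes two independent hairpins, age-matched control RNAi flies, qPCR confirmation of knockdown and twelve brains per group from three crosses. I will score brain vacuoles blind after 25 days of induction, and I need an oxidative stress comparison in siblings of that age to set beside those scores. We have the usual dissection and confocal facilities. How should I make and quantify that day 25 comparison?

The tempting measurement is HyPerRed brightness, since the sensor is already in your flies, but think about what sets it. Peroxide oxidizes the sensor, and the thioredoxin and glutathione systems reset it using NADPH. Your knockdown cuts a major source of that NADPH, while CncC is expected to strengthen those same systems. Halving the reset rate changes the signal as much as doubling peroxide does, so you could see exactly your predicted rise and rescue through sensor recycling alone.

There is also little room for error. HyPerRed brightens only about twofold across its whole range, so a realistic difference might be 20 or 30 percent. A pH shift of a couple of tenths could match that, as could altered sensor abundance after 25 days in sick neurons. Your shared landing site and balanced UAS number deal with position effects and GAL4 dilution, but not with these problems. Calibrating with oxidant and DTT would correct for abundance while leaving the recycling problem intact.

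Accumulated damage is a better partner for vacuoles, which also develop over weeks. A fly brain holds only a few micrograms of protein, so twelve would be thin material for replicated bulk assays, whereas staining gives you a value from each. Protein adducts of the lipid peroxidation product 4-HNE can be stained after fixation, so detection needs no cellular NADPH. CncC may lower them partly by clearing 4-HNE, but that would still be less oxidative damage.

I would therefore stain day 25 sibling brains for 4-HNE adducts, processing all genotypes together. Image them blind at fixed settings in far red, and measure mean intensity in one predefined neuronal region at matched depth. Treat each brain as one value, with cross as a block, and test whether CncC shrinks the increase caused by each hairpin. Mask out vacuoles, since empty space would make damaged brains look cleaner, and include paraquat-fed flies to check that the stain detects a rise.

I am fairly confident this is the sounder comparison, though twelve brains may miss a small rescue. Fewer adducts alongside fewer vacuoles would support your hypothesis, without proving that one caused the other.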